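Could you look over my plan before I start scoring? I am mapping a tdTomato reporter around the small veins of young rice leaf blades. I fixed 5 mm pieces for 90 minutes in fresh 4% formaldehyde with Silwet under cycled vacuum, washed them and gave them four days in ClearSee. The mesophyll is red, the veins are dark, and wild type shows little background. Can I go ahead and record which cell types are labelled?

Yes, score the stacks you have. Dark cells become misleading when fixation is insufficient to carry a particular protein through ClearSee. That is a concern in rice blades with mClover3, which requires surface scraping followed by three hours of fixation under cycled vacuum, and with mNeonGreen, which neither scraping nor overnight fixation adequately protects. Your reporter is tdTomato, for which 90 minutes is enough, as it is for mTurquoise2 and mKOκ. Keep your preparation, set the background from wild type at matching depth and settings, and report the cell types with detectable signal.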